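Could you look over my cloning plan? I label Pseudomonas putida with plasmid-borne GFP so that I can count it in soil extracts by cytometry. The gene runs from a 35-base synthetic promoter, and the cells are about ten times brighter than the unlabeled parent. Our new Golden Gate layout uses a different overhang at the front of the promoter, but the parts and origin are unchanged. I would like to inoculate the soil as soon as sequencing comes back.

Measure fluorescence before inoculating. Polymerase contacts DNA just upstream of short promoters, and in E. coli a different four-base scar can shift expression more than tenfold. A tenfold drop would leave you at 1 + 9/10, about twice background. Keep the original junction if possible. Otherwise, insert 36 random bases between scar and promoter in your worst-performing context, and screen about two 96-well plates for clones matching today's brightness. Spacers designed to be neutral are unreliable. This approach is unvalidated in Pseudomonas, so screen and verify the final plasmid in that host.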